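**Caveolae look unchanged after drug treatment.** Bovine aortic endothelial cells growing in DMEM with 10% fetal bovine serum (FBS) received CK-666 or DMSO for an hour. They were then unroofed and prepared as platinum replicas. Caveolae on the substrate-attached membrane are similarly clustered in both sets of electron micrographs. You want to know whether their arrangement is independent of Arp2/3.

**Likely cause.** Inhibition may be incomplete. Abundant branched actin survives CK-666 in 2–10% serum, so a structure that depends on it can look unaffected. In 0.1% serum, expect only occasional small networks. Whether serum inactivates the drug or stimulates Arp2/3 is unsettled.

**Remedy.** Repeat the experiment in low serum.

1. Keep attached cells in DMEM with 0.1% FBS for about 18 hours.
2. Add 4 µL of 100 mM CK-666 to 2 mL of L-15 with 0.1% FBS, giving 200 µM. Treat for 4 hours at 37°C without added CO₂.
3. Take controls through identical media with 0.2% DMSO. Keep a third group in 10% FBS to reveal what starvation itself changes.
4. Move coverslips quickly into ice-cold 100 mM PIPES-KOH, pH 6.9, containing 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Avoid rinsing in warm, drug-free growth medium, which restores branches within 30 seconds.
5. Unroof with a one-second sonication, fix immediately in 2% glutaraldehyde, and prepare replicas.
6. In every group, score the fraction of caveolar clusters touching branched actin. Score nearby clathrin lattices too, as an internal check. Controls should retain networks, while most treated lattices should lack them. Unbranched filaments will persist. If branches remain common, a negative result is inconclusive, however altered the cell edge looks.
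7. Compare clustering between the drug group and the starved DMSO group.

**If cells suffer.** Rods, probably of actin and cofilin, may signal stress. If cells detach, skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they cannot tolerate low serum at all, keep the serum and report inhibition as partial.

**Limits.** The evidence is qualitative and concerns substrate-attached membranes, and these times are not established minimums. Step 6 tells you whether the regimen works in your cells.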